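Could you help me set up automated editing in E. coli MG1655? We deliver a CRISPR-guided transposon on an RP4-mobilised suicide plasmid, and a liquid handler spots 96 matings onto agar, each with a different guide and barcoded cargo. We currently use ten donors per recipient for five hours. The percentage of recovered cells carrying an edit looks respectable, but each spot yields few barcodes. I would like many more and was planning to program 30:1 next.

Each barcode you recover comes from a cell that received the plasmid, integrated the cargo and survived its donors. Natural RP4 limits repeat mating through entry exclusion, which ordinary suicide plasmids lack. Crowded by donors, recipients can therefore be engaged until they die. This lethal zygosis arises during delivery, so guided transposons are vulnerable too, and your percentage overlooks every dead cell.

I would proceed in this order.

1. Build a version expressing the RP4 exclusion gene trbK from an E. coli promoter and ribosome-binding site. This is the main change. The cassette must be on the transferred plasmid, since a copy in the donor chromosome does nothing for recipients.

2. Place it within the cargo, the established position. It will remain there and could alter fitness or hinder another round of RP4 delivery. If that matters, test a backbone version alongside it, whose protection should be temporary and is unproven.

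3. Remove or methylate EcoKI sites, and check that no guide or active host CRISPR system targets the plasmid. Degraded DNA cannot supply protection.

4. Choose one guide and have the robot spot both plasmids at 1:1, 10:1 and 30:1 in triplicate. Fix recipient input and mating time, and include recipient-only spots.

5. Plate under donor counterselection, with and without selection for the cargo. Divide viable recipients by the recipient-only count to get survival, and rank conditions by edited cells per spot. A decline with donor excess that trbK reverses supports the diagnosis. Protection of editing above 10:1 is untested, so lower the ratio or shorten the mating if losses remain.

6. Once cells survive well, adjust expression of the transposition genes, since protection may only prevent yield from dropping. Confirm the improvement by counting distinct barcodes before running all 96 guides.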